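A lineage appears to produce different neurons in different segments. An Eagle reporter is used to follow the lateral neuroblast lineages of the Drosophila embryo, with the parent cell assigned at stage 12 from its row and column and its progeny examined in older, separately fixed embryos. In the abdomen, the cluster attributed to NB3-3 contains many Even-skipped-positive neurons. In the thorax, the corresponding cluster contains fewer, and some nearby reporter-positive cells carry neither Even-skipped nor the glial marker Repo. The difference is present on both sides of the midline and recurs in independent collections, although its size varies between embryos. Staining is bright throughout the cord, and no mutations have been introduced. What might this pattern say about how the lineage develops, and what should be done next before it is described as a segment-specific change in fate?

The thoracic cluster may be misassigned. There, NB3-3's expected position holds an extra Eagle-positive neuroblast, provisionally called NB3-4, with NB3-3 one place lateral. The double-negative cells may come from it, NB2-4, NB7-3 or NB6-4, which makes neurons in the thorax but only glia in the abdomen. A real difference is also likely, since thoracic NB3-3 enters quiescence while its abdominal counterpart keeps dividing. Separately fixed embryos cannot establish parentage.

- First, stain for Msh and Engrailed at stage 12. Among Eagle-positive neuroblasts, NB3-3 lacks both, while NB3-4 has Msh. Check several embryos, as NB3-4 may not always be detectable.
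- Trace single NB3-3 lineages with sparse clones, DiI or live imaging, counting total and Eve-positive progeny at matched stages.
- Use Engrailed to flag NB6-4 and NB7-3 progeny, and Elav to identify neurons.
- Compare proliferation using Deadpan and EdU. If it matches, test for cell death with cleaved Dcp-1.

Smaller thoracic clones would support a shorter lineage. A fate change requires cells of equivalent birth order to adopt different identities.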